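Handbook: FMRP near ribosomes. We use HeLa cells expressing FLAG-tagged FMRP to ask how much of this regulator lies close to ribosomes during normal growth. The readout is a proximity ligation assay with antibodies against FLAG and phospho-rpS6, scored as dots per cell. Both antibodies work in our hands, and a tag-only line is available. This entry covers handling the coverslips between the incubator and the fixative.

Most people would first try emetine or a long, strong cycloheximide treatment to lock everything in place. However, a stalled ribosome can lose partners that need active translation.

1. Give cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix promptly. Emetine, or 200 µg/ml cycloheximide for an hour, can reduce the signal.
2. Include vehicle-only coverslips, because fixation alone may capture the association, and tag-only coverslips to measure background.
3. Blot parallel cultures for phosphorylated and total eIF2α, because increased phosphorylation marks initiation arrest. Also blot FMRP and phosphorylated and total rpS6, since epitope abundance affects counts.
4. Calculate (treated − background)/(vehicle − background). Accept the treatment if this is near one and eIF2α phosphorylation stays at baseline. Otherwise shorten, reduce or omit it.
5. Test translation dependence separately with puromycin and with the hour-long, high cycloheximide dose. Both should deplete a dependent signal.
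6. Confirm on sucrose gradients that FMRP follows polysomes after mild cycloheximide and leaves after puromycin. These conditions rest on evidence from one protein, so ours needs checking.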